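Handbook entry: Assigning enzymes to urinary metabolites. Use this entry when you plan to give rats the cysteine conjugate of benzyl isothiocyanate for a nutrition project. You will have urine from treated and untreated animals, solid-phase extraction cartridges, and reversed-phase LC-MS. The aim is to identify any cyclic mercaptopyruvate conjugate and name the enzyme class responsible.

1. Analyze crude treated and control urine before cleanup. Look for a 4-amino analogue 0.984 Da below the expected hydroxy form. With sulforaphane metabolites from beetle feces, this analogue partly becomes the hydroxy form during purification, so an isolate lacking the cysteine nitrogen does not prove transamination. That conversion is not established for rats or benzyl isothiocyanate, so check it here.

2. If the peak is missing, record only that it was undetected, because it could have converted earlier.

3. If it is present, give the [¹³C₃,¹⁵N]cysteine conjugate. A gain of four daltons, against three for the hydroxy form, shows retained nitrogen. Use retention times, because the labeled products share a nominal mass.

4. Reinject any isolated amino fraction over time. Falling amino with rising hydroxy demonstrates conversion. Report that hydroxy amounts may include converted material.

5. Try tissue extracts with and without keto acid or oxygen, following both products, because labeling cannot identify the dominant route. Remember that oxidation does not always require oxygen.

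6. Leave the enzyme unassigned until an assay distinguishes transamination from amino-group oxidation.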